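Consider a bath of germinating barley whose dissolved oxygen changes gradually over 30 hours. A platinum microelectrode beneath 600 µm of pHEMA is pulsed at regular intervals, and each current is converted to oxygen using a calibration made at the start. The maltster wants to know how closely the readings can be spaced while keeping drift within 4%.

Replenishment alone suggests waiting a few minutes, but that assumes pulsing leaves sensitivity unchanged. Under thick pHEMA, each pulse can raise it by about k percent.

A run of length T at interval Δt contains T/Δt pulses, so oxygen is eventually overstated by kT/Δt percent. Keeping this within E requires Δt ≥ kT/E.

With k = 0.1, the barley needs 0.1 × 1,800 / 4 = 45 minutes or more.

Equal gain per pulse is a lightly supported approximation. Verify it at two intervals in protein-free buffer at constant oxygen and temperature, dividing percentage gain by pulse count.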